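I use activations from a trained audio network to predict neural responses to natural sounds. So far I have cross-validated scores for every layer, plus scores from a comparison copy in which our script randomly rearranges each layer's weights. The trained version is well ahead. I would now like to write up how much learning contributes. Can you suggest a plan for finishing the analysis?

You need one more network before that lead can be interpreted. Rearranging trained weights can wipe out stimulus information that would survive in a network that had never been trained.

Create that network using the architecture's default initializer and several random seeds. Retain your fixed preprocessing, with no saved weights or normalization statistics. Then apply your usual regression and lags straight to the network's input. Shallow layers of the new network should come close to this score. If they are well below it, check for saturated or inactive units.

Now divide your existing gap:

trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled).

Write up only the first term as the contribution of learning, next to a spectrogram baseline chosen on validation data from options including log-mel and cochleagram features. The second term reflects your choice of control. Direct evidence on its size is limited, and it varies with the stimuli, so measure it yourself. If it is near zero, your conclusion stands. Your rearranged copy still tests whether the weight distribution alone suffices for prediction.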